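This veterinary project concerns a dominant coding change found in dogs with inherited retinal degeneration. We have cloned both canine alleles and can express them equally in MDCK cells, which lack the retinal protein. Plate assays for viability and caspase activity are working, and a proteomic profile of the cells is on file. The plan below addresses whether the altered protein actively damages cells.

**Host check.** We will search the profile for paralogs that share the protein's function or bind it, then confirm them by blot. An abundant one could make the normal allele toxic through surplus activity, so a simple allele comparison might miss real harm. Support for this effect comes from one human variant in one line, and we will test whether it extends to ours.

**Design.** If such a paralog is present, vector, normal allele and altered allele will each follow control or canine paralog siRNA by 24 hours. Otherwise we will omit knockdown. Doses must leave vector cells healthy, and harvest blots must show depletion and comparable expression.

**Primary analysis.** Within each siRNA, we will calculate G = (altered − normal)/vector. We will test the interaction, G(knockdown) − G(control), across independent experiments.

**Interpretation.** We will infer support for toxic gain of function if depletion returns only the normal allele to baseline and a second siRNA agrees. If neither recovers, we will recheck depletion and titrate plasmid. Confirmation will require cells from affected dogs and corrected controls.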